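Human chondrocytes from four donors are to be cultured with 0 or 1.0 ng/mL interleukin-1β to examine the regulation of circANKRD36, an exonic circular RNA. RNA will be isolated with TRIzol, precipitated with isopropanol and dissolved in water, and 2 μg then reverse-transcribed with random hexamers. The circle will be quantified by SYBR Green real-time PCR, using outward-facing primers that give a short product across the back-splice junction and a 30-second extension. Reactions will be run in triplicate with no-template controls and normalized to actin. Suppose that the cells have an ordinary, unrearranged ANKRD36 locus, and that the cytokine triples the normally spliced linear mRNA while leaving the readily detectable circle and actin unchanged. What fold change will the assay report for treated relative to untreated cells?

I start from the fact that SYBR Green reports any double-stranded product, so I need to ask what these primers could amplify if no circle were present. On normally spliced linear cDNA they point away from each other and cannot amplify exponentially. Genomic DNA could survive the TRIzol extraction, since there is no DNase step, but the primers also face apart on an unrearranged locus. ANKRD36 has related genes and repeated sequence, so an accidental convergent pairing is conceivable, but it would need to be closely spaced and efficient to compete with a short junction product.

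Could reverse transcriptase create a false junction by switching templates on the linear RNA? It can, and that background would rise with the mRNA. However, it would have to supply a quarter of the baseline signal to produce even a 1.5-fold change. Such events are normally rare, and the circle is readily detectable. Without the circle, I would expect only a very late signal or none.

I therefore expect the assay to report about 1-fold, meaning no change, because the tripled linear mRNA is essentially invisible to these primers and actin is constant.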